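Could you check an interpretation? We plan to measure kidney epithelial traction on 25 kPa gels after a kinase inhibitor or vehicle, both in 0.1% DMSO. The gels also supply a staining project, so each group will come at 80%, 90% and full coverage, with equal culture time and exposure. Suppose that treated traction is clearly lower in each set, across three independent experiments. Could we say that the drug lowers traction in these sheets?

Solvent effects are the usual first objection, but your DMSO is matched. The subtler issue is that "lower" depends on a control whose own level may vary, so a sample of just one state can give an unrepresentative answer. Untreated kidney sheets can relax nearly threefold on closing, dropping past the steady level of MEK-inhibited cells and reversing the comparison.

For that to fool you, the crossover would have to lie at a coverage you had missed or pooled away. Your gels already span open to closed sheets, and in the outcome you describe, the treated group is lower at each coverage separately.

So yes, take the straightforward reading, with no extra experiment. Report the reductions and their confidence intervals, and state that the drug lowers traction from 80% coverage to closure on these gels.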